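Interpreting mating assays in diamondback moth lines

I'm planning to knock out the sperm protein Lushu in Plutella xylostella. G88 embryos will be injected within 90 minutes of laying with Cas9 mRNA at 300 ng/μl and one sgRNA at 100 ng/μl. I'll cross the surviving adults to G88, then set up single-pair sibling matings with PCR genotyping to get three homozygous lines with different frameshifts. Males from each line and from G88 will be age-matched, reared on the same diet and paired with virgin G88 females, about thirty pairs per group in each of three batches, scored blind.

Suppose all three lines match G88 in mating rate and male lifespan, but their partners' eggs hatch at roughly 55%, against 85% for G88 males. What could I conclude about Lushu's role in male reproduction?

If I imagine blaming Lushu wrongly, the likeliest culprit is something the three lines share that genotyping at Lushu cannot see. They all come from one guide, so I wonder about an off-target mutation. It would have to impair male fertility and persist in every line through an outcross and separate sibling matings. An unlinked mutation should segregate unevenly, and a closely linked off-target site is uncommon, so I think this is unlikely, especially with separate founders.

I also wonder about inbreeding, since the G88 controls skip the single-pair bottleneck. But the mothers are G88, so the scored embryos aren't products of sibling mating. The fathers' own inbreeding would have to cost about thirty percentage points in all three lines while sparing mating and lifespan. That seems too large and too consistent for a few generations within an established strain. Wild-type males from the same families would check it cheaply.

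I would conclude that Lushu is needed for full male fertility, with its loss reducing hatch by about a third in relative terms, but is not essential for siring offspring or for normal mating rate and lifespan. Hatch alone doesn't locate the defect, so I would next examine sperm transfer and storage, and stain early eggs to distinguish failed fertilisation from embryonic death.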